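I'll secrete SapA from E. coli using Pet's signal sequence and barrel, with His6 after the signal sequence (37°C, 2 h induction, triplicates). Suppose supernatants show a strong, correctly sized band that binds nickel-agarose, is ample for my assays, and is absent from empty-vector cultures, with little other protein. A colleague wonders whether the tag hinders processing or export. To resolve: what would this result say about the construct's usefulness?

Let's draw the precursor: signal sequence, His6, SapA, then the barrel. The tag sits beside the signal peptidase site, where changes in sequence or charge can affect cleavage and inner membrane passage, so the concern has a reasonable basis. But histidine is mostly uncharged at cytoplasmic pH, and six of them make a small addition for the barrel to export.

Now let's look at our comparison. Empty vector differs by the whole construct, so it tells us the band depends on that construct and nothing about the cost of the tag. For that we'd need an untagged twin. It might yield the same amount or, say, twice as much. How large would the penalty have to be to matter? It would have to leave us short of usable protein, and we already have ample material after any such loss. Nickel binding also supports an intact, accessible tag on the released product.

There is another difference that doesn't cancel: expressing cells are under envelope stress that empty-vector cells escape. Could they simply be bursting? If so, we'd expect a crowd of host proteins, along with precursor still carrying its roughly 30 kDa barrel. We instead see a correctly sized product with little else, so lysis is an unlikely source of much of it. The gel doesn't define the exact N-terminus, but a retained signal sequence would tend to hold the protein in the inner membrane, which fits poorly with abundant release.

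We can therefore say the construct is useful as it stands: it delivers enough secreted, processed, nickel-binding SapA in a fairly clean supernatant. We can't say the tag has no effect on efficiency, but we don't need that claim. Let's purify it and proceed to the assays, which will address activity, and build the untagged version only if maximising yield or measuring export efficiency becomes a goal.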